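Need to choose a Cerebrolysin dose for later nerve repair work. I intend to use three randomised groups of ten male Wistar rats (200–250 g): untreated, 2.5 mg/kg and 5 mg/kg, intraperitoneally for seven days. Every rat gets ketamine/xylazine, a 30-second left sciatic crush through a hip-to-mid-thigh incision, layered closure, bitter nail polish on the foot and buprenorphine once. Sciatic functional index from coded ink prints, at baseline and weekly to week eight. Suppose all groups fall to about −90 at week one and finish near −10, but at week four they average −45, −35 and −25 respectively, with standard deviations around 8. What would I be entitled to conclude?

Consider what one of your rats goes through. It wakes with a sore thigh and a paralysed foot, and the single buprenorphine dose wears off while the wound still hurts. Guarding could affect its early prints, so the index might partly reflect surgical trauma. But every group has the same operation, and by week four the wound should be well healed, while regenerating axons are restoring toe spread. To explain your result, wound effects would have to differ between groups by 10 to 20 points a month later. Exposure alone normally leaves the index near baseline by then, so the missing sham group doesn't undermine the comparison.

During the first week, treated rats are also restrained and injected daily, while controls are not. Saline injections would be a cleaner control, but brief handling that ended three weeks earlier is unlikely to improve gait this much. It also cannot explain the difference between the two injected groups.

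Week four catches the rats midway through recovery, when differences in speed show best. With ten per group and standard deviations of 8, each difference has a standard error of about 3.6 points and an unadjusted 95% interval of roughly ±7.5. The 20-point gain is convincing, and the 10-point steps are reasonably supported. Convergence near −10 is expected because crushed nerves recover well unaided.

You could conclude that Cerebrolysin accelerated functional recovery in a dose-related way, with no detectable improvement in the final score, and that 5 mg/kg is the better tested dose to take forward. You wouldn't have shown that it is optimal, that axons grew faster, or that the benefit carries over to transection and repair. Do confirm the units when writing the protocol, since Cerebrolysin is usually dosed in mL/kg of a solution containing about 215 mg/mL.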